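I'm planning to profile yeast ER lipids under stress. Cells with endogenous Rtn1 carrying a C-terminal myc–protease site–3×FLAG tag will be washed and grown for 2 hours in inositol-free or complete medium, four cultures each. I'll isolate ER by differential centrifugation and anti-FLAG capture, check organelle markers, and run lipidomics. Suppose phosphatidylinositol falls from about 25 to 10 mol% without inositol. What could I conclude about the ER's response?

You could conclude that two hours without inositol substantially remodels the ER membrane, cutting phosphatidylinositol's share of its lipids by about 60%. That assumes the four cultures agree and the marker blots show similar purity in both conditions.

The result makes biochemical sense. Phosphatidylinositol is made in the ER from CDP-diacylglycerol and inositol. When external inositol is removed, synthesis slows sharply, and induction of the cell's own inositol production takes time to compensate. Meanwhile, growth dilutes the existing pool and sphingolipid synthesis keeps consuming it. Two hours is roughly one doubling, so a fall from 25 to 10 mol% is reasonable.

One might wonder whether capture through tagged Rtn1, which favours curved ER, could create the difference. Both groups carry the same tag and undergo the same isolation, however, and phospholipids diffuse rapidly through the continuous ER membrane. Any modest preference of the bait is very unlikely to produce a 15-point shift. Washing the control cells identically likewise leaves inositol supply as the difference between the groups.

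Report the result as a change in composition, since mol% describes each lipid's share of the total. The same dataset will show which classes make up the missing 15 points and whether acyl chain length or saturation shifts with them, giving you a direct description of how the ER membrane changes under inositol depletion.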